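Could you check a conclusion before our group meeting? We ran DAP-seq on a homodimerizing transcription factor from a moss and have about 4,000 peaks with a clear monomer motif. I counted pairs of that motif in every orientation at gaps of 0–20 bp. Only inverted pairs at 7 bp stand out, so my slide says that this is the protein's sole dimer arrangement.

Mark the tight spacings as unresolved. At gaps of about 0–1 bp, one subunit can prefer entirely different bases, so counting consensus pairs can miss even the commonest dimeric site. Run high-throughput SELEX with full-length protein and long random inserts, and learn matrices spanning the whole site without making either half match the monomer. Scan real and shuffled peaks for enrichment. If one half is altered, change its informative bases in the matrix and rescan; hits should fall sharply. The evidence comes from plant MYBs, so your protein needs its own test.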